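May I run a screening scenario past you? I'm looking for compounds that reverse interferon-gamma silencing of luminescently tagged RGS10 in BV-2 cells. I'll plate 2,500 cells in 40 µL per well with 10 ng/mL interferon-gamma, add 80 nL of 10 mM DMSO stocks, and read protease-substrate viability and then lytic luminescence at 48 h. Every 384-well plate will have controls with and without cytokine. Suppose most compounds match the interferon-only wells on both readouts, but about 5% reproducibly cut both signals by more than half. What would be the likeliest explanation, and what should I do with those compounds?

I'll start with the dose: 80 nL of 10 mM stock in 40 µL gives about 20 µM compound and 0.2% DMSO. That solvent level is usually tolerated, and the unaffected majority confirms it. But 48 hours at 20 µM is a substantial exposure for dividing BV-2 cells, and it would be unsurprising for 5% of a library to kill them or slow their growth. Losing just over one doubling would halve both signals.

If I discarded these compounds and later proved wrong, what would the plate controls have missed? They contain no compound, so they can't reveal assay interference. However, the viability assay reports live-cell protease activity, normally by fluorescence, while the tag reports through a luciferase. An inhibitor of either enzyme should mainly lower one signal. A strongly coloured compound could dim both, but absorbing over half the light at 20 µM in a shallow well takes an intense dye. That might explain a few compounds, but hardly one in twenty.

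The other possibility is that cell loss hides a real reversal of silencing. If viability fell to 20% while luminescence fell only to 40%, RGS10 per surviving cell might have doubled. That can happen, but I'd expect it to be uncommon, and the existing data will show it, although ratios become unreliable near background.

My reading is therefore ordinary cytotoxicity or growth arrest, with luminescence falling because there are fewer live cells. I'd flag these compounds as toxic at 20 µM and exclude them from the hit list, without interpreting them as RGS10 suppressors. Only those with clearly raised luminescence relative to viability merit a lower-dose series. The main follow-up should go to compounds that restore luminescence towards the no-cytokine controls while keeping viability near or above the interferon-only wells.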